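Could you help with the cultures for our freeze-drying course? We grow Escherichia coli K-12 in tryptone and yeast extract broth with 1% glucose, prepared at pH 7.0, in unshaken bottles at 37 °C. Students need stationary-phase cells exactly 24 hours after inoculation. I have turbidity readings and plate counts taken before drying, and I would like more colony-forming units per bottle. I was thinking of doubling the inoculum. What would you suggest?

I would begin by finding the starting pH that leaves the most cells alive at 24 hours. In still, glucose-rich broth, E. coli ferments sugar to acids that can halt growth and then kill cells. Doubling the inoculum just brings that stage forward. Neutral broth suits the first few hours, whereas a distinctly alkaline one may serve your harvest better.

First, check the pH of a finished bottle to confirm that it has fallen. This matters because E. coli growing mainly on amino acids makes broth alkaline, and extra base could then do harm. Leave out supplements such as ornithine for a similar reason.

Second, make the broth in nine-tenths of its water, sterilize it as usual, and cool it. Keep one portion at 7.0 and take others to 8.0, 8.5 and 9.0 with 1 M NaOH. Include the high values even if they seem excessive, since the cells will pull the pH down as they grow. Do not autoclave again, because hot alkali degrades glucose.

Third, top up each portion, pass it through a 0.22 µm filter, and verify the pH of a sample just before use.

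Fourth, inoculate all the bottles equally, matching the fill volumes, caps and temperature used in class.

Fifth, at 24 hours, measure each final pH and spread serial dilutions on agar. The live concentration is the colony count times the dilution factor, divided by the milliliters spread. Base the decision on that number, since equally turbid bottles can hold very different numbers of survivors.

Finally, complete three runs on different days and select the condition with the best repeatable count. Put those cells through one drying cycle, because growth pH can alter stress tolerance.

I cannot promise a particular gain or best value for your strain and broth, and 9.0 may prove too high. Your plates will show where the benefit ends.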